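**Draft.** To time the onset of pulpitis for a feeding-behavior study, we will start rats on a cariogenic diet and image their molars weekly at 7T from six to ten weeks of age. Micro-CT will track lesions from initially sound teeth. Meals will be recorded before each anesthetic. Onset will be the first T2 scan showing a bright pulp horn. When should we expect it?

**Comments.** Anesthesia can suppress appetite, but recording meals beforehand avoids its immediate effect.

You are dating an event by the first appearance of a marker. When a marker precedes the disease, its apparent onset is simply the day someone first looks.

Expect nearly every rat to reach "onset" at the first scan, since sound young horns are already bright. Normal feeding that week would then be mistaken for painless pulpitis. Horns look similar under moderate caries, so later scans won't reveal the true beginning either. Please revise as follows:

1. Map horn brightness in sound rats at each age, and treat signal within those limits as uninformative about early pulpitis.
2. Relate feeding to the first spread of brightness beyond the horn on adjacent slices. Don't wait for a higher peak.
3. Log a focal dark zone at an exposure as probable severe inflammation.
4. Date the earliest inflammation by histology in a parallel group.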